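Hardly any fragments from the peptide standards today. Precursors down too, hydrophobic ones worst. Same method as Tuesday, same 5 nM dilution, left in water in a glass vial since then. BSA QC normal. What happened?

Your peptides have most likely adsorbed to the glass. At 5 nM in plain water, the vial wall can take up much of the material, and hydrophobic peptides go first. Fewer precursor ions give weaker fragments, and the normal BSA run says the instrument is probably fine.

1. Make a fresh dilution from concentrated stock in a low-binding polypropylene vial, then inject the old and fresh solutions in that order. If the fresh one looks like Tuesday's, the problem was storage.
2. Prepare intermediate dilutions in 20 to 30% acetonitrile with 0.1% formic acid. Bring the final solution down to about 2 to 5% acetonitrile so that early peptides still retain on the column.
3. Put a carrier in the diluent before adding the peptides. BSA digest at around 10 to 50 fmol/µL is a reasonable start, provided it doesn't interfere with your targets.
4. Keep stocks at 10 µM or above in frozen single-use aliquots, and make low nanomolar solutions on the day.

If the fresh dilution is also weak, check the stock next. Hydrophobic peptides may not redissolve fully after thawing, so bring it to room temperature, vortex and sonicate briefly, or open another aliquot. Oxidation can add to the losses for methionine-containing peptides, and shows up as a gain of 16 Da, usually eluting earlier.

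Should a new aliquot fail too, compare the latest-eluting BSA peptides with Tuesday's, since a QC can pass overall while its hydrophobic end fades or drifts. If they have shifted, run the standards unscheduled to see whether they're slipping out of their windows, and check the mobile phases and gradient delivery.

You may recover some material from the old vial by adding acetonitrile to about 30% with a little formic acid, but don't use it for quantification. Repeat any calibration that relied on it after Tuesday, and if the fresh solution beats Tuesday's signal, repeat that day's too, because adsorption can be substantial within hours.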